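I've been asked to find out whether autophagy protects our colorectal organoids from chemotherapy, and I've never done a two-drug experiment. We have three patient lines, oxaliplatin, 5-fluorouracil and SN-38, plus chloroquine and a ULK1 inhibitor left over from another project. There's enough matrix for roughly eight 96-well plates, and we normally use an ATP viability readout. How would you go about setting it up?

I'd run each chemotherapy dose curve with and without a fixed dose of each inhibitor. If autophagy is protective, both should make the organoids more sensitive.

1. Spend one plate on dose finding. Across the three lines, try chloroquine at 5, 10 and 20 µM and three ULK1 inhibitor doses around its published cellular range. Choose the highest that leaves about 85 to 90% viability. Make the chloroquine fresh in water.

2. Use one plate's worth of matrix to confirm that autophagy is blocked. Blot for LC3-II and p62, which should accumulate with chloroquine. The ULK1 inhibitor should reduce that LC3-II build-up. Without this, a negative result says little.

3. Use six plates for two independent runs, with one line per plate. Three drugs at five doses, each with vehicle, chloroquine or ULK1 inhibitor, take 45 wells. Add four vehicle wells, four for each inhibitor alone and three matrix blanks to fill the inner 60, with PBS around the edge. If you can handle 384-well plates, the same matrix should stretch to duplicates or triplicates.

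4. Seed about 500 small, strained fragments per well, mixing often because they settle quickly. After two or three days, treat for five days. Centre fourfold dilutions on known IC50s, or start from 100 µM for oxaliplatin and 5-fluorouracil and 100 nM for SN-38. Match DMSO throughout, but dissolve oxaliplatin in water, since DMSO can inactivate platinum drugs.

5. Photograph the wells before reading ATP, because autophagy inhibition can lower ATP without killing. Normalise each curve to its own inhibitor-only control, then compare IC50 and area under the curve. A shift of twofold or more in both runs is worth pursuing.

Sensitisation by chloroquine alone may reflect its other lysosomal effects. If both inhibitors work, use your next batch of matrix for a full dose grid of the best pair and an ATG7 knockdown to confirm the mechanism.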